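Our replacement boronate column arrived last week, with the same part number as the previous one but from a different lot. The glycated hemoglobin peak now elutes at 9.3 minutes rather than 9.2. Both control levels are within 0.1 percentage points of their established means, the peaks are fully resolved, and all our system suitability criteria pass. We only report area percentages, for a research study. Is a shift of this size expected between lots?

Yes, a shift of 0.1 minutes, about 1%, is normal between lots and can come from small differences in ligand density or packing. With the peaks resolved, both controls on target and system suitability passing, there is no reason to think your area percentages are affected.

Record the new lot number, installation date and control results, check that the peak sits comfortably within its identification window, and carry on with your samples.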